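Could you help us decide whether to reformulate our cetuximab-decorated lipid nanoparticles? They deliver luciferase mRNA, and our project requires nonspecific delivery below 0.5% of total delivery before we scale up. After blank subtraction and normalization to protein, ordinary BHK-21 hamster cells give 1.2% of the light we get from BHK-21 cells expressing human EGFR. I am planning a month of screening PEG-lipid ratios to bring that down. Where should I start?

First repeat the assay in both lines with and without excess free cetuximab, added an hour early and kept present. Start near 80 µg/mL and titrate until inhibition plateaus. Although cetuximab misses mouse EGFR, it may recognize hamster EGFR, so your 1.2% could include correctly targeted delivery. After subtracting blanks, compare blocked divided by unblocked signal in the engineered cells with your 0.5% limit. A parental signal that falls with cetuximab, but not an isotype antibody, suggests hamster receptor involvement. Evidence for this is thin, so let your own blocked wells decide whether to reformulate.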